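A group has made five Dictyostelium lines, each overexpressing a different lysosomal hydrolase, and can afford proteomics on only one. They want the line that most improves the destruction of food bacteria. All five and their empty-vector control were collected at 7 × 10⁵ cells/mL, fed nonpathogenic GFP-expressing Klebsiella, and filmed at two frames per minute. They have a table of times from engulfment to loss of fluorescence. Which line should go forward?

A ranking drawn from this table could put the wrong line first, because the lines had so little room to differ.

Each recorded time is a count of frames. If the control takes T minutes and a line works k times faster, the gap is 2T(1 − 1/k) frames. Sparse cultures have T near 4, so a hypothetical k of 1.25 gives under two frames, which scoring uncertainty can obscure. With T near 17, the same k gives about seven.

It follows that T must be raised, and growth to 2–5 × 10⁶ cells/mL can raise it three- to sixfold. Using only the control, find the lowest density giving a median of 15–20 minutes with normal movement and feeding. This calibration matters because the effect is unexplained and known from just one amoeba–bacterium pairing.

Since T depends on density, refilm every line at that same density, with a control each time. The area under a Kaplan–Meier curve over 0–75 minutes is the mean fluorescent lifetime within that window, so rank by 100 × control area / test area across independent experiments. The ranking applies to dense cultures.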